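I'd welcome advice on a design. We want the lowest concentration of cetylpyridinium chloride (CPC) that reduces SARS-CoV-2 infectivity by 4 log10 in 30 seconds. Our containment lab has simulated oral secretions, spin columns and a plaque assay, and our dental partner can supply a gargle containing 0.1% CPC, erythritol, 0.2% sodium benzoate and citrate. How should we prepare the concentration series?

If you made it from the gargle, every tube would carry the same excess of other ingredients over the active, and you would never see their influence. Substances that do nothing alone can still reshape a result through sheer numbers. Ordinary saline doesn't make lipid vesicles leak, for instance, but gold nanoparticles that barely release any dye in low salt release it rapidly in saline, for reasons that remain unsettled.

In your case the companion to watch is benzoate, at about 14 mM against 3 mM CPC. It suppresses CPC's activity, probably by associating with it and promoting micelles. Your threshold would probably come out too high, and you would conclude that more CPC is needed than really is.

Potency has to be established with the active alone, because a finished product can make it look far weaker. Prepare twofold dilutions of pure CPC from 0.1% downward. Make a second series with benzoate added back in the gargle's proportion, and a third from the gargle itself. Hold pH, soil load and time constant, and check recovery and cytotoxicity for each. Take your threshold from the first series. The second should show what benzoate costs, and any remaining gap to the third suggests another interaction or a different CPC content.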